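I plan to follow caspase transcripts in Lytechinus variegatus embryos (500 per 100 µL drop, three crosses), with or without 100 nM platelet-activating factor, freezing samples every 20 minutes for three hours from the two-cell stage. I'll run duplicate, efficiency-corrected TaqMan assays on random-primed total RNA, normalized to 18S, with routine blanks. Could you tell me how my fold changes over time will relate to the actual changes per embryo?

Normalizing to 18S gives you caspase RNA per unit of ribosomal RNA. A fold change in that ratio equals the fold change per embryo as long as 18S per embryo stays constant and the target is copied equally well at each stage.

Both conditions should hold here. A sea urchin egg carries a very large, stable stock of maternal ribosomes, and cleavage divides that stock among more cells without the embryo growing. Three hours from the two-cell stage takes you to roughly late cleavage or the early blastula, depending on temperature, and new rRNA synthesis over that period is negligible beside the inherited pool. Even if platelet-activating factor changes the pace of division, it should not appreciably change ribosome content in intact embryos on that timescale. Maternal messages do change their poly(A) tail lengths after fertilization, which could distort oligo(dT)-primed measurements, but random priming of total RNA is essentially insensitive to this.

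Your fold changes should therefore closely track the actual average changes per embryo, in both treated and control drops. A measured twofold rise means about twice as many copies of that transcript per embryo, a halving means about half as many, and a flat line means steady abundance despite the rising cell number. You need no correction for cell division, and the 18S normalization absorbs differences in embryo count and RNA recovery between samples.

Express each time point relative to the two-cell sample from the same cross, and compare treatment with its time-matched control, using the three crosses as your biological replicates. Dilute the cDNA consistently for the abundant 18S target so that it falls within your standard curve. As a rough guide, twofold changes should be readily visible, while shifts of 20 to 30% may be hard to separate from ordinary scatter.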